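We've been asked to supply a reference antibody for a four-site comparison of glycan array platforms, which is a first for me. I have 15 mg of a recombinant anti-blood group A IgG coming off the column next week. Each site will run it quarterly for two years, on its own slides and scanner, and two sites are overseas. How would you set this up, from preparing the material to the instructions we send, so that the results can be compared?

I'd send everyone frozen, single-use aliquots of one stabilized lot, plus a shared lot of fluorescent secondary, since detection reagents also drift.

- Neutralize acid eluates promptly. Check monomer content by SEC and specificity on your array before freezing, then sterile-filter at 1 mg/mL in PBS.
- Add one volume of 1 M trehalose to four of antibody (now 0.8 mg/mL). Freezing in plain PBS can create false binding that SEC misses.
- Freeze 50 µL aliquots in screw-cap tubes at −80 °C. Send 16 per site, with temperature loggers and a courier that replenishes dry ice. Arrange import paperwork first.
- Fix buffer, incubation times, washes and dilutions, say six fourfold steps from 20 µg/mL, plus a secondary-only well. Pilot this everywhere.
- Request unsaturated scans at constant settings, raw files, slide lots and glycan and linker lists.
- Compare rankings and half-maximal concentrations on shared glycans, because RFU won't transfer between scanners.

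Retest retained aliquots every six months, watching for spots absent from the unfrozen profile, to distinguish antibody decay from platform drift.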